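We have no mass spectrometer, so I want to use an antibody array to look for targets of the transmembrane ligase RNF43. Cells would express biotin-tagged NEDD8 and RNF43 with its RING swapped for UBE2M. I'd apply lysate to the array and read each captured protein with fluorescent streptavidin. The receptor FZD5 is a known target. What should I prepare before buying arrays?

Prepare short, RING-free cytosolic fusions too, because arrays also depend on efficient tagging. For the membrane ligase AMFR, removing only the RING yields an expressed but weakly labeling fusion, whereas small CUE-containing fragments tag even a membrane-anchored target.

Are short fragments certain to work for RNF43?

No. The AMFR pattern has no known explanation and isn't established for other ligases, and your fragments could lose the FZD5 binding site. Compare long and short on blots against unfused RNF43, then buy arrays for whichever both raises overall tagging and modifies FZD5.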